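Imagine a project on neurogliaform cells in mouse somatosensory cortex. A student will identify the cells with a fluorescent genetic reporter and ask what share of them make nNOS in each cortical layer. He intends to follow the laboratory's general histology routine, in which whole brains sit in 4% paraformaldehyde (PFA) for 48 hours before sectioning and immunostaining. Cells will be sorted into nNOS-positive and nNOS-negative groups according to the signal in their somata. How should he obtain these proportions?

**1. Why might the routine put cells in the wrong group?**

An unstained soma can belong to a cell that makes nNOS. In genetically labeled long-range inhibitory neurons of mouse hippocampus, a two-day immersion in 4% PFA reveals nNOS in only about a third of cell bodies. Less than a day in 1% PFA reveals it in about three quarters. If cortical neurogliaform cells behave similarly, the routine would inflate his negative group, and he could mistake poor detection for a distinct subtype.

**2. What procedure should he start with?**

He should make light fixation his first choice and drop-fix the brains in 1% PFA for under 24 hours. Both the dilution and the time limit belong in the protocol, since their separate contributions are unsettled. He can then cut 50 µm sections and apply Cayman 160870 rabbit anti-nNOS at 1:1000, the antibody for which the hippocampal gain holds.

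At the microscope, he should inspect processes as well as somata, because some of the hippocampal neurons stain only in dendrites. In dense cortical neuropil, he must confirm in optical sections that each signal is inside the reporter-filled cell. For each layer, he should divide cells positive in either compartment by all labeled cells examined, and also give the soma-only scoring result.

**3. Can he expect a doubling, and what should he check?**

The size of any gain in neurogliaform cells or cortex is not established. He should not treat three quarters as a target or multiply counts from heavily fixed tissue by two. Some of his cells may truly lack nNOS.

Added signal could also include background, so he should process no-primary sections and, ideally, nNOS-knockout cortex alongside his samples. If his reporter depends on a recombinase, animals lacking it should show no label. With those checks passed, he should report the layer proportions from the briefly fixed 1% tissue.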